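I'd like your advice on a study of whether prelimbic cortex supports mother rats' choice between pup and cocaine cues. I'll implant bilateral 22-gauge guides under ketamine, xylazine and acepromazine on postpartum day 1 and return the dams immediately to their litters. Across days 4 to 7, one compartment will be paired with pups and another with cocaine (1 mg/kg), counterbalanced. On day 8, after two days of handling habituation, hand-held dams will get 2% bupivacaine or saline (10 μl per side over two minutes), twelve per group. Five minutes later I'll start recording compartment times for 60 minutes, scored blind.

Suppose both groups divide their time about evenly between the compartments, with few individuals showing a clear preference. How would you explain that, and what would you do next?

I'd first suspect that the infusion disrupted the cortex in both groups, so I wouldn't conclude that prelimbic cortex is unnecessary. Ten microlitres per side is roughly ten to twenty times the usual volume, and I'd repeat with about 0.5 μl over two minutes.

Could the procedure itself really flatten preferences? Surgery and handling seem unlikely to, since the dams have three days before conditioning and are habituated to being held. But 10 μl is 10 cubic millimetres, equivalent to a sphere about 2.7 mm across and comparable in scale to the whole prelimbic area on one side. Delivered that quickly, it would distort tissue, flow back up the track and spread into neighbouring cingulate and infralimbic cortex. Saline would do this too, and testing starts only five minutes later, so you have no intact comparison group.

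Might pups and cocaine simply be equally attractive? That could give even group means, although I'd expect more individual dams to favour one side. Weak conditioning is also possible, and these data can't separate either explanation from the infusion's effects.

I'd section the existing brains to look for damage, then pilot the smaller saline volume against cannulated, mock-infused dams, checking spread with dye. If both show clear individual preferences, repeat the bupivacaine comparison at that volume. If even the mock-infused dams are indifferent, check that each reward conditions a preference on its own first.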